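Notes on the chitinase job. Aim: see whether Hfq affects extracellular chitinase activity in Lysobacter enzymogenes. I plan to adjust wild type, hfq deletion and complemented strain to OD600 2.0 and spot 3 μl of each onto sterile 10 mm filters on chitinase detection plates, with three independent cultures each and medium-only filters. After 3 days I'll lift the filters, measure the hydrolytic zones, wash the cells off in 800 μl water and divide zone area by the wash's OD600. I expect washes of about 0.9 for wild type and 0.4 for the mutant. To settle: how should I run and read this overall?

A clearing zone records enzyme secreted over three days, its diffusion through the agar and its digestion of chitin. The main concern is that the mutant, growing less well, might leave no visible zone simply because there are too few cells. Dividing by OD600 could not rescue that, since zero remains zero.

The expected difference is modest, however. Washes of 0.4 and 0.9 give the mutant about 44% of the wild-type biomass, from equal, dense inocula. With normal output per cell, it should release roughly half as much enzyme. The edge of a diffusion zone generally moves only gradually with the amount of enzyme, so halving the supply should shrink a clear zone while leaving it visible. Disappearance would require wild type itself to be barely detectable, and lifting the filters exposes even weak clearing directly beneath the cells.

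A second limitation is that area is not strictly proportional to enzyme. If area falls less than biomass does, division by OD600 can flatter the mutant. Small differences in the ratio, particularly an apparent increase, therefore deserve little weight, but this cannot explain a near-total loss of clearing.

The experiment can run as planned, using plates of uniform depth, measuring the whole cleared area including any beneath the filter, and reporting raw area and wash OD600 beside their ratio. The medium-only filters should show no clearing. If wild type clears well, the mutant clears little or nothing despite reaching about 0.4, and complementation restores the zone, Hfq is needed for normal extracellular chitinase activity beyond its effect on growth. A somewhat smaller zone with a similar or slightly higher ratio would give no evidence of a specific defect. The assay will not distinguish reduced synthesis from impaired secretion.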